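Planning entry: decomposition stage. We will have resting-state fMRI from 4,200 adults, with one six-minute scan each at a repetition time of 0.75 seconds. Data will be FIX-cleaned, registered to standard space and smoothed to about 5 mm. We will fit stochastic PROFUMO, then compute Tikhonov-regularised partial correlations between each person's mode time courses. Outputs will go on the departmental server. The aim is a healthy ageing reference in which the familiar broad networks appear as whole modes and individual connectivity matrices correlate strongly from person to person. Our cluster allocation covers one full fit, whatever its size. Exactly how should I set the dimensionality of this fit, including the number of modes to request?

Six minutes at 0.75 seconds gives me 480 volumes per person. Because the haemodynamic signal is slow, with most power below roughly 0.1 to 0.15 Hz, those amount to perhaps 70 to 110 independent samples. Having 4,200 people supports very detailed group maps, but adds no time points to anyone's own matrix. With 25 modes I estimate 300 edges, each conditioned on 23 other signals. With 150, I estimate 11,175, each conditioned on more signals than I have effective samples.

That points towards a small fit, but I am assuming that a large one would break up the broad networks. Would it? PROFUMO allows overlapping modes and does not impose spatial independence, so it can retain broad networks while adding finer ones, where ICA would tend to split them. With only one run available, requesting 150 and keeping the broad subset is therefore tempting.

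My other stated aim is that matrices correlate strongly between people, which depends on what each time course represents as well as on sample count. Is one time course enough for a broad network? If its parts behave differently, a small fit must blend them, and the leftover activity could produce spurious edges that vary by person. Finer modes could absorb that activity, which argues for keeping them in the matrix.

I cannot calculate whether this benefit outweighs the extra estimation noise. The answer comes from a small body of experimental evidence: in large cohorts, 100 to 150 modes tend to retain the broad networks and give sparser, much more similar matrices than 25, even with six-minute scans. Comparing between-person correlations from small and large fits would reveal this, but I have only one run.

I will request 150 modes and compute connectivity across broad and fine modes together. Because extra modes can empty out, I will count the genuine survivors. Because the group prior could inflate agreement, I will also recompute it from time courses regressed without that prior.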